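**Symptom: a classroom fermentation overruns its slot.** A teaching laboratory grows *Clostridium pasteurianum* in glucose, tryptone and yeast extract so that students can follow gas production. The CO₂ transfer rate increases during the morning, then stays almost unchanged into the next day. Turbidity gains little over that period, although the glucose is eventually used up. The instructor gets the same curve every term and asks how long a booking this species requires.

**Action.** Test for a trace nutrient shortage before extending the booking. Metal-starved cells can ferment all their glucose without multiplying much, so a repeatable finishing time may reflect the broth. The related *C. ljungdahlii* needs about twice as long in ordinary yeast extract, tryptone and fructose medium as it does with 20 µM extra iron(II). Whether your species benefits needs checking.

Verify that glucose remains when the trace flattens. Use a glucose-free flask to recognise early growth on the other ingredients, and see whether doubling extract, tryptone or both delays the flattening. From a single starter, try iron and other nutrients one at a time, including different salts at matched metal levels. If all fail, look at acidity and accumulated products.

For a nutrient that works, run several doses and plot the CO₂ accumulated before the plateau against dose. Subtract the intercept from the expected total CO₂ and divide by the slope to obtain the supplement. Time the practical once gas production accelerates all the way to glucose exhaustion.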